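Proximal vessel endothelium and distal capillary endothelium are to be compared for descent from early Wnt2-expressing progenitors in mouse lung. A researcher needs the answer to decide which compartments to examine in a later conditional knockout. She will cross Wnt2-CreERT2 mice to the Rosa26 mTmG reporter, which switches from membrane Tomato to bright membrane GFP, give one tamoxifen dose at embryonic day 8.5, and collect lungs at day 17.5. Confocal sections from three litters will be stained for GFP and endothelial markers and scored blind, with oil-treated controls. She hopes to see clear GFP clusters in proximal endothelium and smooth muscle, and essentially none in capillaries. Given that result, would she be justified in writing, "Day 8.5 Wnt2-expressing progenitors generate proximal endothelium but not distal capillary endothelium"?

The first thing I would consider is timing. Tamoxifen acts for a day or more, so you will mark cells expressing Wnt2 from about day 8.5 to 9.5 or somewhat later. That makes the date approximate, but a longer window would add labelled cells and cannot explain empty capillaries. Your oil controls cover recombination without tamoxifen.

Could the imaging mislead you? Membrane GFP in smooth muscle lies close to endothelium, but clear clusters with endothelial markers should be distinguishable by confocal microscopy in large vessels. Capillary cells are very thin, yet a bright membrane label suits them, and neighbouring labelled pericytes would tend to create false positives. Nor will growth dilute the signal, because the switch is inherited. I would therefore believe that the cells you marked contributed essentially nothing to capillaries.

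That leaves the question of whether the marked cells represent all Wnt2-expressing progenitors, as your sentence requires. One tamoxifen dose generally recombines only a fraction of the target population, and nothing in your plan measures that fraction. If it were a random sample, many clusters across three litters would make a substantial capillary contribution hard to miss. However, recombination depends on how much CreERT2 a cell makes, so labelling should favour the strongest Wnt2 expressers. Weaker expressers could occupy a different position, supply capillaries and rarely switch on GFP. The proximal clusters would show that induction worked in their own ancestors without excluding this possibility, and more litters would repeat the same bias.

This matters for your knockout, because a different floxed allele may recombine more readily than the reporter, and any extra dosing to improve deletion could reach cells this trace missed. Dropping capillaries could then mean overlooking a directly affected compartment.

So the result would support the proximal contribution, but not the unqualified exclusion of capillaries. Run the trace as planned and write, "Wnt2-lineage cells labelled by tamoxifen at day 8.5 contributed to proximal endothelium, with essentially no contribution detected in distal capillaries." Make proximal vessels the focus of the knockout, but keep capillaries in that analysis.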